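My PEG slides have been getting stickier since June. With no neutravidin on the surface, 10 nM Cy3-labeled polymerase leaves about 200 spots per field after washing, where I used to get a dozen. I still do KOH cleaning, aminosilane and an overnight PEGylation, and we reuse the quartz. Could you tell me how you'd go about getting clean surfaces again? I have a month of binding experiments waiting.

My best bet is that the aminosilane or the PEG ester has hydrolyzed. Both are moisture sensitive, and a decline starting in June fits summer humidity getting into opened bottles. I'd replace both now. Keep the silane under dry gas, store the PEG desiccated at -20 °C in single-use aliquots, and warm everything to room temperature before opening.

The next suspect is the reused quartz, since KOH alone can leave residue, and scratches passivate poorly. Scrub with detergent, sonicate in acetone and then 1 M KOH for 20 minutes each, and add 20 minutes of piranha if you're trained for it (in a hood, away from organics). Retire visibly scratched slides.

Silanize for 20 to 30 minutes in 100 mL of fresh methanol with 5 mL of acetic acid and 1 mL of aminosilane. For each slide, dissolve about 8 mg of mPEG-SVA and 0.2 mg of biotin-PEG in 64 µL of freshly made 0.1 M sodium bicarbonate, pH 8.5. Apply it immediately and leave it overnight in a dark, humid box. Then do a second round with 25 mM MS(PEG)4 for at least 30 minutes to cap leftover amines. Store the slides dry under vacuum at -20 °C.

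The polymerase itself could also have aggregated with age. You can check today by trying it on a colleague's good slide, and a well-behaved labeled protein on yours. If yours sticks everywhere, or the spots are unusually bright and bleach in several steps, spin it hard or repeat the gel filtration. Include new and reused quartz in your next batch, and count spots before adding protein, to separate a slide problem from fluorescent dirt.

Meanwhile, a 10 minute incubation with 5% Tween-20, followed by a rinse and 0.1 mg/mL BSA in the imaging buffer, may rescue your existing slides. If fresh PEG still fails, switch to dichlorodimethylsilane with Tween-20, anchoring through biotinylated BSA.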